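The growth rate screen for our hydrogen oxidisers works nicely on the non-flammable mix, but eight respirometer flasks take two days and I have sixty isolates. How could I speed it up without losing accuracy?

I'd screen all sixty in parallel by optical density, then use the respirometer for the best dozen or so. That takes about a week, compared with sixteen days for one unreplicated pass now.

Use 24-well plates with about 1 mL per well, shaken in a box continuously flushed with the same mix, humidified. Nine plates hold triplicates, blanks and a reference strain on each. Start from actively growing autotrophic precultures at an OD of about 0.01, and fit at least five points in the exponential range. Read quickly and reflush after each opening.

The main threat to accuracy is hydrogen or oxygen supply, because a lean mix makes fast growers look alike once transfer becomes limiting. Fit only the early, log-linear part, and include a few isolates you have already measured, at two fill volumes. If both volumes match the respirometer rates, you can trust the ranking.

Without a gas box, use shaken serum bottles with about 10 mL in 160 mL, regassed at each reading. Isolates that clump belong in the respirometer, since their OD will mislead you.

If you need respirometer rates for all sixty, check how much of each run is lag or plateau. A fourfold larger, active inoculum saves two doublings and may allow daily runs, provided about three measurable doublings remain. If your mix has only a few percent oxygen, count those only up to the first bend on a log plot, since oxygen uptake can start easing off hours before the plateau.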